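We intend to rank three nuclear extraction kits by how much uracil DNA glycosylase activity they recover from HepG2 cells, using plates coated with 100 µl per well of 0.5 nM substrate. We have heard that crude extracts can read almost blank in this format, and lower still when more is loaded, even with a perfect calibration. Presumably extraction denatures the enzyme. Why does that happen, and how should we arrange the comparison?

Put 1 µg/ml herring sperm DNA into every extract reaction and every standard. The need for it follows from how the signal arises.

Cleavage depends on how much enzyme is present and on how freely it can act. If denaturation were the whole story, doubling the extract would double the surviving enzyme and raise the signal. Instead, cleavage is weak and erratic up to about 0.5 µg per well and then declines. Even excess purified enzyme fails on substrate that has been incubated with a heavy load. The extract therefore supplies both enzyme and something that obstructs it. Masking of the uracil by DNA-binding proteins is the favored interpretation, though this behavior does not exclude an inhibitor of the glycosylase.

Standards contain no extract, so they cannot expose the obstruction, and dilution leaves too little signal. Competitor DNA relieves the block without inhibiting purified enzyme, making HepG2 activity proportional to load up to at least 4 µg.

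Assay each kit's extract at 1, 2 and 4 µg with competitor, confirm proportionality, and rank the kits by activity per microgram multiplied by total protein recovered from equal cell numbers.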